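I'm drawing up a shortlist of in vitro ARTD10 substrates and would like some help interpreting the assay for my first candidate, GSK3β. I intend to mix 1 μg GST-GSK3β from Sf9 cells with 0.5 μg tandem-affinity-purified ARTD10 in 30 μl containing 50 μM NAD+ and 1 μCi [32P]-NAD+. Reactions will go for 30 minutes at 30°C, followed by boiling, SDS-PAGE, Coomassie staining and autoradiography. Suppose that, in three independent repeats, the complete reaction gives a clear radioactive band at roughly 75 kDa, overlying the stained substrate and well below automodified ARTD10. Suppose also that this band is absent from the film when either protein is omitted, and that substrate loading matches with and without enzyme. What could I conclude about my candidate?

I start with what the omissions tell me. The band needs ARTD10, so it isn't explained by an insect-cell transferase acting alone or by NAD+ simply sticking to the substrate. It also needs the substrate preparation, so it isn't a pre-existing ARTD10 fragment. Its position fits GST at about 26 kDa plus GSK3β at about 47 kDa, and survival through boiling and SDS-PAGE points to covalent attachment.

I do wonder whether the label could sit on GST, since the gel can't separate the two parts of a fusion. To overturn the assignment, though, GST would have to carry essentially all the signal, because some tag labelling alongside kinase labelling would leave GSK3β a substrate. ARTD10 accepts a fairly broad range of proteins, but GST is a compact, stable domain that is generally a poor acceptor and routinely serves as a negative control in such reactions. I think it unlikely to account for a clear band. An equimolar GST lane, about 0.35 μg, would document that cheaply and serve the whole shortlist.

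Could ARTD10 instead release free ADP-ribose that attaches to the protein chemically? That reaction is slow and favoured by high concentrations. With only 50 μM NAD+, a fraction of it hydrolysed, and 30 minutes at 30°C, I would expect very little labelling by that route.

I would therefore conclude that GSK3β is an in vitro substrate of ARTD10 and put it on the shortlist, with mono-ADP-ribosylation the expected modification given this enzyme's known activity. The result doesn't identify the acceptor residues or the fraction modified, and whether the modification occurs in cells or alters kinase activity remains a separate question.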